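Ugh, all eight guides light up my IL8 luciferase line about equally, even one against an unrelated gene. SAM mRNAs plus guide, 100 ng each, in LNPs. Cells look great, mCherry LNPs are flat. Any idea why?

My best bet is too much MS2-p65-HSF1 (MPH), which in excess can activate a promoter without a targeting guide. Equal masses may be over 100 times too much, and an NF-κB target like IL8 may be especially susceptible. Start near 80 ng dCas9-VP64, 0.6 ng MPH and 100 ng guide per 100,000 cells.

Your line's best ratio may differ, so package the RNAs separately and dilute only MPH from 100 to 0.1 ng, plus zero. At each dose, compare pooled IL8 guides with a scrambled MS2-loop guide. Choose the lowest dose that nearly maximises the difference while scrambled stays near untreated, then co-encapsulate and recheck.

The other candidate is innate RNA sensing. Flat mCherry largely clears the lipid, but that mRNA may simply be cleaner. Test each RNA alone too, topping up with mCherry mRNA to match total RNA and lipid. Read luciferase at about 6 and 24 hours, and add IFIT1 qPCR to detect sensing.

If the guide alone lights up, treat it with phosphatase and repurify if in vitro transcribed, or buy chemically modified MS2 guides. If the mRNAs induce IFIT1, remake them with N1-methylpseudouridine and Cap 1, and remove dsRNA with cellulose. Luciferase without IFIT1 fits excess MPH, but from the other RNAs it would make me test for endotoxin.

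Hold off ranking the guides until the unrelated one sits near baseline, since this signal can't show whether any work. If the background persists and you only need to show that SAM works, switch to a target less tied to inflammation, such as ASCL1.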